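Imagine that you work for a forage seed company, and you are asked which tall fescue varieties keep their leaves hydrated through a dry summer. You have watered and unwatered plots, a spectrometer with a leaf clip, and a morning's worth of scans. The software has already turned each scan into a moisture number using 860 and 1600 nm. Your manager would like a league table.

Before you sort that column, ask what would happen if you flipped the blade. Its water stays put, but will your number?

In a wheat flag leaf, it moves. More near-infrared light comes back from underneath, and less at 1600 nanometers. Take the difference between those bands over their sum, and the underside wins on wetness. Now look at 1400 and 1900, where water really absorbs hard, and the top wins! So your number is probably picking up how the leaf is built, too.

Does fescue do the same? We can't assume so, and you should find out. Go back to both treatments and measure each blade from above and below. Plot the difference by wavelength. Then test each index for side, watering and their interaction, keeping the two readings paired.

If side matters, build your table from just one. Or fit the PROSPECT leaf model and use its water thickness, which in wheat seems indifferent to flipping. Give that the same test, and check some blades on a balance: fresh mass minus dry mass, divided by area.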